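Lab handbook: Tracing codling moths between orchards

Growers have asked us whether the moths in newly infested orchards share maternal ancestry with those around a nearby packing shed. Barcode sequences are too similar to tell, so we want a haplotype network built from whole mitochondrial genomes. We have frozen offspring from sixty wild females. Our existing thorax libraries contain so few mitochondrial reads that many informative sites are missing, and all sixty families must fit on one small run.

Discard nuclear material with a tuned intermediate spin, then make libraries from what its supernatant yields at 13,000 × g. Taking the first pellet after debris removal, as is customary, should leave the network just as incomplete, because a 6,000 × g pellet has no better mitochondrial share than whole thorax.

1. Dounce three sibling thoraces in cold sucrose buffer, so that each tube represents one maternal line. Save an aliquot for comparison.
2. Clear cuticle at 1,000 × g. Plenty of nuclear DNA stays suspended.
3. For the first batch, divide the supernatant among 2,000, 4,000, 6,000 and 8,000 × g. Although 6,000 is a sensible guess, it is not established across species.
4. Transfer each supernatant and spin at 13,000 × g to recover mitochondria. Every spin takes 10 minutes at 4 °C.
5. Measure mitochondrial against single-copy nuclear DNA by qPCR in all pellets and the aliquot. Use the force with the best final ratio and adequate yield for the remaining families.
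6. Pilot a few libraries before pooling, because qPCR can overpredict coverage.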